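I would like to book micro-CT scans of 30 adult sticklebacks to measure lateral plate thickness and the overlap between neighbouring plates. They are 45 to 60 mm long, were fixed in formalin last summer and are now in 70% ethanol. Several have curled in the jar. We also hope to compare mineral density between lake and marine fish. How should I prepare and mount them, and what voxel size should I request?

Request about 10 µm voxels over the plated flank, scanning the same numbered plates in every fish. You need at least four or five voxels across a plate, so pilot your smallest, thinnest-plated specimen and move towards 5 µm if the overlaps merge. Whole-fish scans at 25 to 30 µm are enough for plate counts.

1. Leave the fish unstained, since iodine or phosphotungstic acid would spoil density measurements.
2. Straighten curled fish gently between foam strips in ethanol for several days. Stop if they resist, and exclude bent regions from overlap measurements.
3. Wrap each in ethanol-dampened gauze and wedge it upright with foam in a narrow, sealed plastic tube. Avoid metal tags and allow 30 minutes for settling.
4. Start around 50 to 60 kV with a 0.5 mm aluminium filter. Keep scanning and reconstruction settings identical, and alternate lake and marine fish.
5. Request hydroxyapatite phantoms in each session, and measure density away from plate surfaces, where blurring lowers the values.

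Check whether the formalin was buffered and fixation times were similar. Acidic formalin leaches mineral, so unequal treatment could masquerade as a habitat difference. Record standard length for size correction too, and if your lake fish are low-plated, choose anterior plates that both groups share.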